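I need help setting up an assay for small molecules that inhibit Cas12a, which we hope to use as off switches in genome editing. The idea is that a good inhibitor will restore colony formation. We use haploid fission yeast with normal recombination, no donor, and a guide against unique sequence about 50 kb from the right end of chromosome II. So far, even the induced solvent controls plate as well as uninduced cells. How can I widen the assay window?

Most people would first raise Cas12a expression, but cutting may already be efficient. If everything beyond your target is dispensable, cells can discard it, degrade roughly 20 kb inward to a repeat and recombine to gain a new end. With the target gone, extra enzyme does nothing, and an inhibitor has no deaths to prevent.

Check the map for essential genes distal to the cut, and for repeats shared with chromosome ends as far inward as the first essential gene. Compare active and inactive Cas12a during the first hours by quantitative PCR across the target, normalized to an uncut locus. Efficient cutting with normal plating means the site and readout are mismatched.

The main fix is an internal guide, for example at lys1, with essential genes on both sides and no nearby flanking direct repeats. Confirm killing, then calculate induced over uninduced colonies for each compound, normalized to a no-target control given that compound. Inhibitors should raise this value. Weaken induction if killing saturates.

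This healing is documented at just one end, so map several current survivors by inward PCR and sequence the junctions.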